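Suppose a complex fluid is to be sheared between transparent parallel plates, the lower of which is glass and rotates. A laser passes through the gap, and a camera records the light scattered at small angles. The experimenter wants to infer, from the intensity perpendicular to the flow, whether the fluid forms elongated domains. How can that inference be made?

The apparatus alone can produce streaks perpendicular to the flow, possibly from dust, and they can vary with plate angle θ. At azimuth φ, approximately,

I(φ, θ) = S(φ) + B(φ, θ),

where S comes from the sample and B from the apparatus. Subtracting one blank taken at θ₀ leaves S + B(φ, θ) − B(φ, θ₀), which can mimic alignment. Emptying the cell sets S to zero, so imaging a full turn at unchanged settings reveals B.

Record that turn first. If streaks appear, try cleaning and record it again before masking any remaining streak sectors, which sacrifices S there too.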